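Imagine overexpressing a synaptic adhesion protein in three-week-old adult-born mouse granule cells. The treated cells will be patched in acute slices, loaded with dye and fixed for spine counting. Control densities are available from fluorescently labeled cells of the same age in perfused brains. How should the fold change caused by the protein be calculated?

Most people would divide the filled treated density by the perfused baseline, B. But filled controls give kB, where k is slightly above one half and can stay that low with bright fills. A fold change R then yields RkB, so that division returns Rk, hiding even a near doubling. Dividing by filled controls gives RkB/kB = R.

That would be my first try. I'd only be betting that this protein leaves k unchanged, so measure k in age- and layer-matched treated and control cells before exporting densities or ratios. Collect filled controls.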